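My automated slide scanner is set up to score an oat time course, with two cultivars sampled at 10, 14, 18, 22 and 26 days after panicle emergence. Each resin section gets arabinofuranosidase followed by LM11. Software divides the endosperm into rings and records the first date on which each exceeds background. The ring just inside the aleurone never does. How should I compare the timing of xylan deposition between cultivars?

At present your software dates the appearance of accessible xylan, which may lag well behind deposition. The negative ring is the warning. By the end of differentiation, those cells contain xylan that needs alkali to become visible, probably because it carries acetyl esters that arabinofuranosidase cannot cut. Lowering the threshold will not recover it.

Add an NaOH series for both cultivars at every age, since masking can change during development. Soak neighboring sections in 2 M urea for half an hour and wash them. Assign one to buffer, one to enzyme and one to NaOH. Test conditions around 0.1 M for 30–60 minutes at room temperature, settling on the gentlest that brings the signal to a plateau without lifting sections. Follow with three five-minute PBS washes, check neutrality, then block and stain in one batch.

Turn off automatic exposure and compare ring by ring. Confirm on unmasked slides that xylanase and antibody preincubation with wheat arabinoxylan each erase the signal. Compare cultivars using the NaOH series, and call the dates first detection, since a negative young wall still does not prove absence.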